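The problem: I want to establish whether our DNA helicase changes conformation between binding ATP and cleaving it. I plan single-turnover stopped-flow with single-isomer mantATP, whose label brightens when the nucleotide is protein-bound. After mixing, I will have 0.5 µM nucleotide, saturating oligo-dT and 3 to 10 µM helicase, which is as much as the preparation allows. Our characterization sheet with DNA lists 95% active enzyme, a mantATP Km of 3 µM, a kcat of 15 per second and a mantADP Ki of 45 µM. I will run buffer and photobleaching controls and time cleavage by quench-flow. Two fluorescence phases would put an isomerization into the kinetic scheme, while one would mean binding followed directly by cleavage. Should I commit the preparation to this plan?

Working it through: Suppose there is no isomerization at all, and let's work out what your trace would look like. Your kcat divided by Km puts the association rate constant at no less than about 5 per micromolar per second. With 3 to 10 µM helicase, binding should brighten the label at tens per second or faster, and cleavage follows at 15 per second or more.

Then the label is on mantADP. Does it stay bound? Treating the 45 µM Ki as a dissociation constant, only about 6 to 18% remains bound at your enzyme concentrations. So the fluorescence should rise and then fall as product leaves. That gives two phases from simple binding, cleavage and release, and you cannot add enough protein to hold the product on.

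Other sources of a second phase look less troublesome. The single isomer removes most label heterogeneity, 95% activity leaves little room for a dead population, and saturating DNA should keep the enzyme in one DNA-bound pool. Your controls cover bleaching, but they cannot expose product release.

Could quench-flow rescue the interpretation? It would show that the fall accompanies or follows cleavage, which would prevent a false assignment. But you would then need to resolve an additional phase within a brief rise already overlapping that fall, over only a threefold concentration range. Nor would a single rising phase exclude a fast or optically silent conformational change. I'm confident that counting phases cannot settle this, although the exact trace shape is uncertain.

Reversing the excess looks more useful. With roughly 0.5 µM helicase and 5 to 100 µM mantATP, released product is replaced by substrate, the fall largely disappears, and binding can be driven well ahead of cleavage. Exciting through tryptophan, if one is suitably placed, would reduce the free nucleotide background. Cleavage could still alter brightness, so the evidence you need is an additional phase whose rate saturates and which precedes cleavage in matched quench-flow.

Don't commit the preparation to the present plan. Spend a small aliquot on the excess-mantATP series, and use the rest only if a candidate phase appears.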